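In best-match similarity searches of the DMSO reductase (MopB) superfamily, sequences lacking the metal ligand can land in catalytic families even when cofactor-less relatives are among the references. Trusting the labels then inflates enzyme counts. Apparent complex I Nqo3/NuoG subunits can pass as cytoplasmic formate dehydrogenase, and apparent FhcB as FwdB. The evidence is thin, and the error rate isn't established.

A possible explanation is that Nqo3 shares its fold and iron-sulfur domains with the NAD+-dependent formate dehydrogenase FdsA, while one missing residue barely changes the score. Alternatively, some of these hits may be misaligned, or be true enzymes whose selenocysteine was read as a stop.

The problem is known for BLASTX searches of prokaryotic genomes at ≥30% identity and ≥70% coverage. Diverse NuoG references or curated profiles might make it much smaller. In general, however, overall similarity cannot guarantee that a required residue is present. A scripted ligand check is cheap, so make it the default for any enzyme with cofactor-less relatives.

The first two steps are a workable recipe, though their gain in accuracy isn't established.

1. Search nucleotide sequences with BLASTX, filter at the thresholds above, and translate the hits, so that you do not depend on annotations that truncate selenoproteins.
2. Align every hit, regardless of score, with references and inspect its family's ligand position. Set aside sequences that are incomplete between the N-terminal iron-sulfur cluster, if the family has one, and the ligand.
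3. For formate dehydrogenase and FwdB, tally cysteine or selenocysteine at that position, counting an in-frame UGA as candidate selenocysteine. If many hits lack both, inspect the neighboring genes of a few dozen.

Best-match labels suffice when you count the whole superfamily, since Nqo3 and FhcB belong to it, or when a full-length hit is identical to a characterized enzyme. Keeping hits without cysteine or selenocysteine is also correct for families that use aspartate (NarG), serine (DorA/TorA) or no protein ligand (AioA/IdrA).

If nearly all hits have the ligand, drop the exceptions and report the rest. If ligand-lacking hits lie beside formate dehydrogenase partners or selenocysteine machinery, recheck translation and alignment before excluding them. If they lie beside nuo or fhc genes, exclude them, try broader references as the first remedy, and recount before reporting prevalence.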